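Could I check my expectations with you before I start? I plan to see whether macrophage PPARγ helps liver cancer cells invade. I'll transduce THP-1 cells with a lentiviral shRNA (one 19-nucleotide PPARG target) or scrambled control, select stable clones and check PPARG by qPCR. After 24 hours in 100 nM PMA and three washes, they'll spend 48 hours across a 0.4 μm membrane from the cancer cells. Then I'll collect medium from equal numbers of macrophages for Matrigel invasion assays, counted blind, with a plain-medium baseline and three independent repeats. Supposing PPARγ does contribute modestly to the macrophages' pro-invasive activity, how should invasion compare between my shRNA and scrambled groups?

Let's start with what stable knockdown assumes. It was worked out in dividing lines that keep the same identity between validation and assay, and whose clones are roughly interchangeable. THP-1 cells only partly fit that description.

First, we change their identity with PMA, which raises PPARG expression. Could that outrun the hairpin? An integrated shRNA generally keeps working after differentiation, so we'd expect knockdown to persist, although we should run the qPCR on differentiated cells. Knockdown might also reduce adherence, but collecting medium from equal macrophage numbers deals with losses during washing.

Second, THP-1 clones vary, and a single hairpin can have off-target effects that a scrambled sequence won't reproduce. To reverse our result, these would have to oppose the PPARγ effect and exceed it. That is possible with a modest effect and only one clone per group, but nothing here suggests a bias in that direction. Several clones per group, or selected pools, would average out much of the clonal variation.

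Both groups otherwise share the virus, selection, PMA and co-culture, so we have little reason to expect those steps to hide the difference.

We should therefore expect modestly fewer invading cells with shRNA macrophage medium than with scrambled medium, with both probably above the plain-medium baseline. The gap should be partial, because some PPARγ remains and other pro-invasive signals continue. Before attributing an observed drop specifically to PPARγ, we'd confirm it with a second hairpin or an shRNA-resistant rescue.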